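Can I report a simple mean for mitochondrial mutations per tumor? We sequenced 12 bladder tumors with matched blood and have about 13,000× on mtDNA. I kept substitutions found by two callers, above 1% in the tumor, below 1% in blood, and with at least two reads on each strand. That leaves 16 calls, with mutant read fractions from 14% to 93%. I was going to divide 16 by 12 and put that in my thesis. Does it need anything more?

Yes, you can report the simple mean.

A count like this becomes doubtful when much of it comes from calls between 1% and 5% heteroplasmy. Systematic errors in that range can survive great depth, two callers, a matched normal and support on both strands. They can show up as a crowd of calls just over the cutoff with too many T>G changes, and you would then count only above 5% unless the lower calls had a convincing spectrum.

Your lowest call is at 14%. Although your filter allowed weaker calls, none entered the count, and cutoffs of 1% and 5% give you the same list. There is no low-level group to investigate or correct for, so finish in the ordinary way.

1. Confirm that your pipeline applied the routine mask for the error-prone positions 513–525 and 3105–3109.
2. Tabulate each call with its tumor, position, base change and heteroplasmy.
3. Count the calls in each tumor, keeping tumors with none in the denominator.
4. Divide the total by the number of tumors. With 16 calls in 12 tumors, that is about 1.3 mutations per tumor.
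5. Show the individual counts alongside the mean, since 12 tumors give an imprecise estimate.
6. State your filters, and mention that every retained call had a heteroplasmy of at least 14%.

Burden differs among tissues, but one or two mutations per tumor is unremarkable. As with any such figure, describe it as the number detected under your filters, because it says nothing about variants below your detection limit. You do not need new libraries or further analysis before writing it up.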